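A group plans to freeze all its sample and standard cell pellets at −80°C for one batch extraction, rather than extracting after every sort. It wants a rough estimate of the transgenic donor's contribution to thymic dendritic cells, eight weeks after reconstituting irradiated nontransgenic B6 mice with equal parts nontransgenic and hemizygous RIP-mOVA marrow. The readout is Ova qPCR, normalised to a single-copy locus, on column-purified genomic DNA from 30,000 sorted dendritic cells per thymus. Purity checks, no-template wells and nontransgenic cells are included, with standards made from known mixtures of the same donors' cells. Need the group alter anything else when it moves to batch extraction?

Thirty thousand diploid mouse cells contain about 180 ng of DNA. Even if the column recovers only a third and each well receives a tenth of the eluate, that is around 1,000 genomes per reaction. With a donor contribution near half, some 500 carry the transgene, giving sampling noise of roughly 5%. That is small for a rough estimate, and even a tenfold lower contribution should be detectable.

Freezing does little to those numbers. It ruptures membranes, but nucleases are effectively stalled at −80°C, and one thaw into lysis buffer leaves DNA in pieces far longer than a qPCR amplicon of about 100 bases. Losses from a tiny pellet may vary between tubes, but they remove Ova and the reference locus together, so the ratio holds. The standards are also being frozen and extracted alongside the samples, which gives them the same handling history.

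Hemizygosity and a possible multicopy insertion would complicate a raw Ova-to-reference ratio, but known mixtures of the same donors' cells build both into the calibration. Because the target is genomic DNA, insulin promoter activity and transfer of ovalbumin protein between cells don't affect it. Dendritic cells can engulf dying thymocytes, yet that DNA is degraded quickly and should be minor beside each cell's own nucleus. Likewise, a few percent of contaminating cells could shift the estimate by only a few percentage points, and the purity checks cover that. Surviving host cells count as nontransgenic, which is correct when the quantity wanted is the transgenic donor's share of all thymic dendritic cells.

Extracting everything together does put transgene-rich standards near the samples. These are unamplified genomes, however, so trace carryover would be small against hundreds of true copies per well, and the nontransgenic cells and no-template wells are already there to reveal contamination. A single batch also removes day-to-day extraction differences.

The group can freeze the pellets and extract them together as planned, with no other alteration.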